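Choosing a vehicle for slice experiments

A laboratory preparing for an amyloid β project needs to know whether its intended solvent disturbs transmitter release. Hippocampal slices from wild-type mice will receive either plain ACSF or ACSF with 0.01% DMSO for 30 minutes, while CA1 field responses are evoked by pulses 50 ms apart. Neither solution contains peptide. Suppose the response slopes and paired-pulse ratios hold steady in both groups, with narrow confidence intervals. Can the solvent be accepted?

A hasty verdict would discard these steady ratios as uninformative merely because they belong to an amyloid project. That would waste a sound control.

The worry comes from experiments in which oligomers reach the tissue. At mouse CA3-CA1 synapses, low doses of synthetic amyloid β oligomers can increase release without moving the standard ratio. Results differ between laboratories and doses, which is why release in oligomer-treated preparations is checked by imaging.

In this comparison, however, neither bath contains peptide, and the slices come from wild-type animals. However oligomers conceal a change in release, they must be present to do so. The ratio therefore has its everyday meaning: it usually falls when release probability rises, and rises when release probability falls.

Divide the second slope by the first, calculate each slice's change from baseline, and compare the groups. With both slopes and ratios steady, report that the solvent has no detectable effect on transmission or release, and adopt 0.01% DMSO as the vehicle.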